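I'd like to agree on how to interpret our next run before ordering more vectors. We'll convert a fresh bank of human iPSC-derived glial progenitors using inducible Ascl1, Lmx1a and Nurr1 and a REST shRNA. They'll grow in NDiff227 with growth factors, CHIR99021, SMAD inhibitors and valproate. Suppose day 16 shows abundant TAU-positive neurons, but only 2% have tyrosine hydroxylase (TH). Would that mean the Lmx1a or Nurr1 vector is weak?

Put part of the same transduced batch into cocktail-free B27/Neurobasal before blaming a vector. Working vectors give only a few percent TH-positive neurons in your medium, so 2% would be unsurprising. Abundant TAU doesn't clear the medium, because both formulations produce similar numbers of neurons.

Treat every well with 2 µg/mL doxycycline continuously from day 1. For the new condition, change on day 3 to Neurobasal plus B27 without vitamin A (1:50), penicillin-streptomycin (1:500), and non-essential amino acids and L-glutamine (both 1:100). Supplement it with 10 ng/mL NT3, 2 µM LM22A4, 0.5 mM dibutyryl-cAMP and 2 ng/mL GDNF. Exclude the whole cocktail. CHIR99021 is its chief TH-lowering component in this base, but the full gain also requires the change of base.

Count TH and TAU per well on day 14. About a fifth of the neurons should be TH-positive in the new condition, roughly ten times your supposed reading. If so, keep the vectors and adopt that medium. If both conditions stay low, check factor expression and REST knockdown next. Hold the order until you have those counts.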